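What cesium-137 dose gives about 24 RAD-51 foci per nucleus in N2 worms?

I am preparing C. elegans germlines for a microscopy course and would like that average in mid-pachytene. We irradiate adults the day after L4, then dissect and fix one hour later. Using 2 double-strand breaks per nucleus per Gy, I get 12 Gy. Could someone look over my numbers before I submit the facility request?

You will probably need about 27 Gy. At 12 Gy, expect only around 13 foci, including endogenous ones.

Your break yield comes from crossover markers and mammalian cells. Visible RAD-51 foci increase at about a third of that rate. Nobody is sure whether fewer breaks form or some are repaired quickly or without RAD-51, so have your students report foci and avoid calling them breaks.

Between 10 and 30 Gy, use dose ≈ (target − 5) / 0.7. For you, that is 19 / 0.7.

This line comes from one lab, and experience elsewhere is mixed, so test it by requesting 0, 10, 20, 30 and 45 Gy. Score six or more gonads per dose over two biological replicates, using deconvolved stacks with 0.2 micrometer steps and skipping heavily stained apoptotic nuclei. Read your dose off that curve and verify it on another batch.

Resist using a huge dose for safety's sake. Foci normally favor the outer thirds of each chromosome, and that pattern survives 30 Gy but essentially disappears at 60 Gy.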